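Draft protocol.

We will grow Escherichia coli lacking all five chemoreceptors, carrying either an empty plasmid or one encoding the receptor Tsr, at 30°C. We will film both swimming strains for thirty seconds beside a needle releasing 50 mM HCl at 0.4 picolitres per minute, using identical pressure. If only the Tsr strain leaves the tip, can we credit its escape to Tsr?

Comments. Most readers will worry that flow pushes cells away, but identical pressure would displace both strains.

Crediting a final behaviour to one component is risky when another could be producing it. In Helicobacter pylori, two receptors each sustain acid escape without the other, so combined deletions are needed to expose them. Such masking requires a second receptor, and this host has none. The tiny flow also leaves bulk pH unchanged. The straightforward reading therefore holds, and no further deletions are needed.

1. Record at least three movies per strain, beginning five seconds before insertion.
2. Express swimmer counts near the tip as percentages of the starting count, and compare the strains over time.
3. If only the Tsr strain clears, report that Tsr supports acid avoidance as the sole chemoreceptor.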